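Laboratory stocks carry genetic baggage that their labels omit. The yeast Pichia pastoris X-33 is sold as wild type, yet descends from a mutagenized strain and has a faulty enzyme for making histidine. Measure its growth without that nutrient, and you mistake one lineage's defect for the species' limit. Any reference accepted on its name can mislead in this way.

**Exercise**

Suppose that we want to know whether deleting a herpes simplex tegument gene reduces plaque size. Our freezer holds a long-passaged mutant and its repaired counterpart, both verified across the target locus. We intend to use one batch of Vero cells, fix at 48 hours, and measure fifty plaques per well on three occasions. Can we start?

**Solution**

The control is trusted for a whole genome on the evidence of one gene, so anything inherited elsewhere will be counted as that gene's effect. "Repaired" is doing the work that "wild type" did for the yeast. Plaque picking fixes variants and passage adds more, and supposed partners can differ by over a dozen protein-altering changes. An extra defect in the mutant would exaggerate the reduction, while one in the control could conceal it.

No supplement corrects unidentified mutations, so first sequence both working stocks in full. Calculate each variant's frequency as supporting reads divided by total reads at that site, treating intermediate values as a sign of mixture. Attribute smaller plaques to the deletion if it alone separates the stocks. If other differences appear, test whether independent mutants make small plaques while several strains with the gene intact do not.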